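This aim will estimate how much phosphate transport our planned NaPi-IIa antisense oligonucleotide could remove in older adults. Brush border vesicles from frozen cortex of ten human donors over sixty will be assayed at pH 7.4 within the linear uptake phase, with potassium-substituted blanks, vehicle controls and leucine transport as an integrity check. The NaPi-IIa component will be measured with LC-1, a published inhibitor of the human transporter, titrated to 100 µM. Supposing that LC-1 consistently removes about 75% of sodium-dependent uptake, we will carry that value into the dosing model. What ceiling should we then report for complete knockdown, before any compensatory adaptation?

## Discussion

Equating 75% inhibition with the effect of complete knockdown requires both a sound uptake measurement and an inhibitor that removes the same transport as the oligonucleotide. The measurement looks adequate. Linear uptake and potassium blanks isolate sodium-dependent transport, vehicle controls cover the solvent, and preserved leucine uptake would argue against freezing damage or collapse of the sodium gradient. The donors also match the intended population.

The second requirement is less secure. The oligonucleotide targets NaPi-IIa by sequence, whereas LC-1 acts on any susceptible carrier in a membrane that also contains NaPi-IIc and probably PiT-2. Inhibiting human NaPi-IIa does not establish selectivity, particularly at 100 µM and against a relative as close as NaPi-IIc. Blocking those carriers would leave leucine uptake intact and be just as reproducible across donors. Even a clean titration plateau could conceal two transporters with similar sensitivities.

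The value of 75% may seem reassuring because NaPi-IIa dominates in adult mice. In humans, however, loss of NaPi-IIc causes hereditary hypophosphatemic rickets with hypercalciuria, so its contribution cannot be assumed small. Cross-inhibition could therefore inflate the estimate materially.

The 75% should be reported only as the LC-1-sensitive fraction. The true knockdown ceiling is probably lower, perhaps substantially, but these data cannot supply its value, and cross-inhibition remains an inference. Before the dosing model is fixed, the same vesicles should be titrated with a NaPi-IIa-selective inhibitor such as PF-06869206, over a range verified to block human NaPi-IIa while sparing NaPi-IIc and the PiT carriers. That plateau is the ceiling to carry forward, expressed as a share of sodium-dependent brush border uptake.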